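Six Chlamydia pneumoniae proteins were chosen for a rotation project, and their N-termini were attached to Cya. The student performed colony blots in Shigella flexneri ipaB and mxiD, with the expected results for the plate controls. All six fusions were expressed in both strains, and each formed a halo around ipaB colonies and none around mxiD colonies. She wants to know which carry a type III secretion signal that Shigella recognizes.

A halo forms when reporter leaves a colony and accumulates to a detectable level. Release can occur without a visible halo, so a halo-negative fusion would need a liquid-culture test, judged relative to its expression. Here every fusion made a halo, leaving no such case to resolve.

Release independent of type III secretion should also appear in mxiD, which expresses the fusions but shows no halos. It follows that release depends on the secretion apparatus. She should record all six as "signal" on the colony evidence, with no liquid retest.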